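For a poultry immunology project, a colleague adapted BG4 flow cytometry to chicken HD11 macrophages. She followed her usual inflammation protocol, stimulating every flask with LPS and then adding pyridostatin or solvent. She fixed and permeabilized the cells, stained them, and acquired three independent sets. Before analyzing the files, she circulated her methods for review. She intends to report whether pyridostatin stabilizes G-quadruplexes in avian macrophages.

The design lacks the comparison that would answer her question, which is pyridostatin against solvent in unstimulated cells. In mouse macrophages, prior or simultaneous LPS can prevent the ligand from raising BG4 signal. Since all her flasks were activated first, overlapping histograms could be mistaken for evidence that chicken cells are insensitive. Flow cytometry is vulnerable to this loss just as microscopy is.

She should repeat the work with an LPS-free pair, retaining her drug concentration and exposure time. After gating single cells, she should divide the mean BG4 fluorescence of the drug sample by that of its solvent control. A ratio that stays above one over three independent preparations would support stabilization, whatever happens in the activated flasks.

The interference rests on evidence from a single mouse line and may not carry over to birds. Running her two original conditions beside the new pair will settle that for HD11. Should she need elevated signal in activated cells, she can test four hours of pyridostatin before LPS, against an equivalent solvent pretreatment.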